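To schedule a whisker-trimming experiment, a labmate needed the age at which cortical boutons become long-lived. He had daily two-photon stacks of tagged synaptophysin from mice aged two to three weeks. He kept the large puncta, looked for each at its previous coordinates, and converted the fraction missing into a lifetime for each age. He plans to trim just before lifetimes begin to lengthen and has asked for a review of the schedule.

The schedule should not rest on these lifetimes. Young presynaptic puncta relocate, split and merge within minutes, and mobile ones may cover tens of micrometers in an hour. A bouton missing from its coordinates may therefore still exist. Large puncta also move, and loosening the match admits neighbors. Because travel declines with age, lifetimes could appear to lengthen with no change in elimination.

Rebuild the analysis as follows.

1. Locate the same volume in each session by its blood vessel shadows. Count puncta in 3D with fixed settings, starting with diameters of 0.5–5 µm.
2. Reject sessions with bone regrowth or shifted mean punctum intensity, since detectability affects counts.
3. Compute D = count/volume and net change as 100 × (D₂ − D₁)/D₁, using three-day bins if needed. Plot fields individually before pooling, and account for those sharing a mouse.
4. At each candidate age, record new stacks every 30 seconds for up to 30 minutes. Track puncta in 3D, initially treating steps above 0.1 µm/s as movement, provided that exceeds stationary jitter.
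5. Separate small from large puncta by fitting a Gaussian mixture to diameters, and report each class's moving fraction over a fixed window.
6. For movers, give speed, path length per minute and net displacement per minute. Express splitting and merging separately as 100 × events/(puncta × minutes).

Choose the trimming age according to whether the hypothesis concerns net bouton accumulation or declining mobility. Neither gives a lifetime, and a density plateau can conceal balanced replacement. Calling the puncta synapses would also require a postsynaptic label.

The evidence for this mobility is narrow, hourly travel is extrapolated, and the resulting error has not been measured. He should restore daily matching only at ages where his own movies show negligible movement beyond the matching radius.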